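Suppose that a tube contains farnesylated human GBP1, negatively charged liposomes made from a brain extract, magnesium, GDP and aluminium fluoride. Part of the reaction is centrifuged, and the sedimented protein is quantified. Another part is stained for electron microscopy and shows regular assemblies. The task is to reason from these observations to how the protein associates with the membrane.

Equating sedimented protein with coat can misidentify the main product. Activated GBP1 shelters its farnesyl group either in a bilayer or inside its own polymers. Both products sediment, so:

pellet = membrane-bound protein + free polymer.

Lipid composition sets the split, and charge alone cannot predict it. With Folch fraction I, free discs and stacks dominate, and supplementary phosphatidylserine or PI(4,5)P2 does not reverse this. To favour the first term, choose brain polar lipid extract or Folch containing 25% cholesterol.

Separating the terms requires a signal that depends on proximity to lipid. FRET acts over a few nanometres, so place Alexa Fluor 488 near GBP1's C-terminus and 0.5% rhodamine-PE in the liposomes. Excite at 495 nm, remove the directly excited acceptor contribution, and compute:

R = I590/(I590 + I520).

Binding raises R upon activation. Pelleting with unchanged R therefore points to polymers. Micrographs should concur, showing vesicles with fringes about 28 nm deep in the first case and separate discs about 59 nm across in the second.

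The lipid rule is empirical, with sparse support and mixed results across laboratories, so measure R for your own mixture.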